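A dark band on a gel can suggest abundant non-infectious virus-like particles when microscopy finds none. The band measures structural protein spun down from culture fluid, and that probably includes aggregates shed on bits of membrane.

Weight lost on heating can likewise exaggerate the polymer coating on carbon nanotubes. Coated tubes probably burn early, adding their own mass to the loss, while uncoated controls stay intact. Neither method distinguishes its target from what accompanies it.

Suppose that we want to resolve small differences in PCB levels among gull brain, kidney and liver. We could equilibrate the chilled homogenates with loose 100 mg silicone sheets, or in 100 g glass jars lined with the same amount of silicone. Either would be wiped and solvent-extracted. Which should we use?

Both designs pool whatever is retained, and pooled signals flatter the named component. Absorbed lipid is the companion here, and its PCBs will be misassigned to silicone, possibly misranking the organs.

Choose sheets, because a fraction of a milligram is hard to resolve on a heavy jar. In marine mammals, limited data put uptake near 0.3% in brain and 0.6% in the leaner kidney. Gulls may differ, but allow for twofold variation unrelated to fat content. Weigh each sheet on a microbalance, expose, wipe, rinse with water, dry and reweigh. Divide its concentration by (1 + Kf), with f its own fractional gain and K the lipid/silicone partition coefficient, approximately 23.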